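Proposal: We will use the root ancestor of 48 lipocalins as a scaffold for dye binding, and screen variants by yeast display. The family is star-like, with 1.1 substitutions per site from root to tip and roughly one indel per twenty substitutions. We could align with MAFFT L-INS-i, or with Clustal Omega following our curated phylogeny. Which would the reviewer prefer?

Review: The second option appeals because it gives the software more correct information. But a gain across most of a program's output can conceal a loss in one part, and you will build on only one part.

Yours is the root. On trees like this, the true guide tree improves most Clustal Omega reconstructions while worsening the deepest. The evidence is simulated and the reason unknown, but you risk basing a whole library on a faulty scaffold.

Choose L-INS-i (`--localpair --maxiterate 1000`), which beats even phylogeny-aware aligners at that depth. Cross-check with PRANK, which does profit from being given your tree. Reconstruct from both untrimmed alignments on the curated phylogeny, and treat disagreements as uncertain. Splitting homologous residues apart appears to do more harm than overaligning them, so question any unusually long ancestor before ordering its gene.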